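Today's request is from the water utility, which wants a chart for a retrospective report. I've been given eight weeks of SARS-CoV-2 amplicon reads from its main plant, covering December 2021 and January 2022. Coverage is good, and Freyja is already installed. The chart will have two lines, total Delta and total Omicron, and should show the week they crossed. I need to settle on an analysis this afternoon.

Sewage reads are pooled from many infections, each with a genome a little different from its lineage's barcode. Those differences would concern me if I were separating a parent from its child, where a few shared mutations can move abundance across the boundary without any warning from depth or bootstraps. For that job I'd fit haplotypes from the full tree with WEPP and sum afterward.

But my two lines are all of Delta and all of Omicron. Dozens of mutations separate them, and a few extra ones won't make either resemble the other. Any abundance swapped between neighboring Delta sublineages still ends up in the Delta total. Ordinary barcodes will do.

I'll align, trim primers and run Freyja with barcodes covering that winter. I'll check that amplicon dropout has left plenty of distinguishing sites covered, then aggregate, counting AY lineages as Delta and BA lineages as Omicron. I'll plot both totals with bootstrap intervals and report the sampling dates that bracket the crossing. Finally, I'll compare the timing with local clinical data, allowing about a week's lag.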